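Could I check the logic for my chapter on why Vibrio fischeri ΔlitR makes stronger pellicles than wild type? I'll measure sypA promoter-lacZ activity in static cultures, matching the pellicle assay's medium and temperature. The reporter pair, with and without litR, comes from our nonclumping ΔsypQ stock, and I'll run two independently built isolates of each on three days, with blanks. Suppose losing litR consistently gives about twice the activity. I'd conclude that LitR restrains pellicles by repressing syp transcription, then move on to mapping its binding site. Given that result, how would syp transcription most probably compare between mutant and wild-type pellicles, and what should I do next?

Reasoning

A consistent twofold difference across independent isolates and days would convince me that the reporter responds to losing litR in this background. Matching medium, temperature and static growth removes the obvious environmental mismatches, and avoiding clumps makes normalization to optical density more trustworthy.

But the mutation that makes the assay convenient also removes the thing being explained. SypQ is a glycosyltransferase needed to make the Syp polysaccharide, so neither reporter strain builds a normal pellicle. Transferring the result assumes that polysaccharide production has no influence on syp transcription. I doubt that is safe. Interrupting assembly can disturb the envelope and precursor pools, and syp is controlled through membrane sensor kinases. Cells within a pellicle also experience different oxygen and autoinducer levels from dispersed cells, which matters particularly because LitR is the output of quorum sensing. Independent isolates from the same ΔsypQ stock would all share that dependence.

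Does the stronger pellicle itself require more syp transcription? It does not, since LitR could act through cellulose, surface adhesins or cyclic di-GMP, with Syp necessary but transcribed at the usual level. Even real repression could be indirect, leaving no binding site to map.

My best guess is that syp transcription in mutant and wild-type pellicles would be similar, or differ by less than the reporter suggests. I hold that only tentatively, but I am confident that the proposed result establishes the effect only in ΔsypQ cells.

Next I would measure sypA and a downstream syp transcript by RT-qPCR in actual ΔlitR and wild-type pellicles with sypQ intact, harvested as the phenotypes diverge. Normalizing to validated reference transcripts sidesteps the clumping problem. Binding site mapping should wait until the increase appears there.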